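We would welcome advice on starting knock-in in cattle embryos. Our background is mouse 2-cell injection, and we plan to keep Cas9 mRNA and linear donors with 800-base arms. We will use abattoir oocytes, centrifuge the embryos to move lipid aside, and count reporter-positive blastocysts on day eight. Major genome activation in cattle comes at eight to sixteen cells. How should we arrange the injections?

Opaque cytoplasm is what most newcomers worry about, but centrifugation will let you see. A less visible risk lies in bringing a sense of the right moment from another species. Developmental events don't all shift together, so even a carefully rescaled schedule may miss whatever made the original work.

You might naturally inject at two cells, or later to approach genome activation. In cynomolgus monkeys, both choices appear to lose positives: zygotes rank first, two cells a distant second and four cells last, for unknown reasons. Cattle may differ, but delay could cost you likewise.

Make zygotes your reference, and split collections to test any later stage against them. Switch only if it gives more positive blastocysts per injected embryo over at least three rounds. For further improvement, try briefly lowering POLQ to reduce competing end joining, as works in monkey zygotes. Start with CasRx mRNA at 100 ng/µl and three or four bovine POLQ guides at 50 ng/µl each, alongside control guides, and verify knockdown by quantitative RT-PCR.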